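When does an experiment begin, from the specimen's point of view? For a chick retina, it begins at the scissors. Leave a corner on the piece and it tends to start a wave of depolarisation, probably from a tiny injury, which can dampen the light responses you came to record.

For T cells in the membrane around a mouse's brain, it begins when you free them with enzymes. Stimulate them afterwards, and reportedly fewer survive than if you had stimulated the tissue whole, possibly because one stress compounds the other. Both specimens are already reacting while you think you are still setting up.

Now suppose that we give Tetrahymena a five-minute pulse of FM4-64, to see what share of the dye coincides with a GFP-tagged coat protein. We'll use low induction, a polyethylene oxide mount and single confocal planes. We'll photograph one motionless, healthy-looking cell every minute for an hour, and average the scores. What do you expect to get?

Notice that our sixtieth cell has been held captive for an hour. The mount is our version of the scissors and the enzymes, except that it keeps acting throughout the measurement. Our average may therefore blend ordinary cells with altered ones. If an altered cell puts a third of its dye where the protein is absent, its score should drop by a third, and we would undersell the association. If that place contains the protein or autofluoresces, we could oversell it.

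And there is such a place. Immobilized Tetrahymena can develop apparent multivesicular phagosomes, possibly out of stress, and these accumulate FM4-64. You see more affected cells as the slide ages, especially in polyethylene oxide, and a healthy outline won't exclude them. So break that hour into several fresh mounts, and settle your rejection rule in advance. Turn off the GFP display and focus through the dye image, looking for big bodies with little vesicles inside. Capture and quantify a cell only when you find few or none.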